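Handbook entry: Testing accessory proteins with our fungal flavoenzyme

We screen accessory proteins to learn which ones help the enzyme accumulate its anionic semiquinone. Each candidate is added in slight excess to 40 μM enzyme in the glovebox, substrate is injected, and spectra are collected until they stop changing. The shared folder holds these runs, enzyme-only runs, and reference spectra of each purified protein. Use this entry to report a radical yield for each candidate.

1. Treat fits to the stored references as provisional. A bound partner can weaken semiquinone absorbance while raising its yield, so a good candidate may look inactive.

2. Titrate enzyme anaerobically with dithionite until the peak near 377 nm is maximal. Preforming the radical separates its optical behavior from its production.

3. Add the candidate at working concentrations, without more reductant, and compare with the dilution-corrected sum of the separate spectra. A drop that is rapid by stopped flow, without partner reduction, suggests a binding effect. Exclude radical loss by electron paramagnetic resonance (EPR).

4. Record frozen 5–80 μM semiquinone standards under identical, nonsaturating EPR conditions, and plot double integrals against concentration. Use an independent spin standard if conversion is incomplete.

5. Quantify matched endpoints with and without the candidate, plus resting enzyme for background. Report these yields, because spin counts do not depend on absorptivity.

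6. Repeat for every candidate, since the effect is documented for only one protein pair. Where mixed and summed spectra agree for the relevant redox states, ordinary fitting is appropriate.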